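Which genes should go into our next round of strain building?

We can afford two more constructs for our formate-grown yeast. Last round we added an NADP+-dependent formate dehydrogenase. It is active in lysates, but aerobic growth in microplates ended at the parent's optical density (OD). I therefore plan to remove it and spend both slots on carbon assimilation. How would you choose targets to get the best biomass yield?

Your choice depends on whether that enzyme really failed. Formate inhibits respiration, and additional NADPH can push reactive oxygen species (ROS) high enough to erase a growth gain. This rests mainly on one yeast lineage, and other labs see ROS move in either direction, so test your strain before ordering anything.

1. Run the essential comparison: parent and engineered strain, each with and without 10 mg/L butylated hydroxytoluene, using at least three independent clones. Vortex it in from a 1,000-fold acetone stock and match the acetone in controls. Use less if it inhibits the parent.

2. Switch to shake flasks unless your plates grow cells equally well. Passage repeatedly and include carbon-free controls, since reserves can fund about two doublings.

3. From final biomass, calculate I = (treated engineered/treated parent)/(untreated engineered/untreated parent), with a log-scale confidence interval. You need both I above one and the treated engineered strain ahead of the treated parent. A similar lift in both strains is just general protection.

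4. Stain separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate for ROS (excitation/emission 485/535 nm) and 200 nM MitoTracker Red FM for active mitochondria (581/644 nm). Normalize to OD, and grow on glycerol plus formate if cells are scarce. Look for more ROS and less mitochondrial signal with the construct, both reversed by treatment.

5. Confirm any rescue another way, such as priming defenses with 10 µM menadione for six hours in preculture.

6. If it holds, keep the dehydrogenase and spend your slots on cytosolic superoxide dismutase and glutathione reductase, choosing between them by growth and ROS. Recheck every combination, because individually protective enzymes can raise ROS together.

Persistently high ROS leaves the question open. If ROS was never elevated, or drops without better growth, examine assimilation, ATP supply and in vivo enzyme flux. Either way, judge yield by dry weight per formate consumed, since OD cannot establish it.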